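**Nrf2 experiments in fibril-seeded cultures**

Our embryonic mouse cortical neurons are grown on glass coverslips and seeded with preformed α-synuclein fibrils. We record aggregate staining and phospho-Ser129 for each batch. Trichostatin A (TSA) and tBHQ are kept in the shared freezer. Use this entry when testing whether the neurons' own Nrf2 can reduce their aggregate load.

A quick TSA/tBHQ run could wrongly dismiss Nrf2, because targets can rise while aggregates persist, possibly through tBHQ's oxidative stress.

1. Titrate tBHQ (1–50 µM) and CDDO-TFEA (5–250 nM) for 8 hours, since harm depends on dose.
2. Match doses by Srxn1 induction in astrocytes, because neurons repress Nrf2.
3. Reject doses that raise Jun in astrocyte-free neurons or kill them by 24–48 hours, since stress may mask benefit. Expect CDDO-TFEA to pass.
4. Give 1 µM TSA for 8 hours to lift repression, then your chosen activator for 24 hours before staining.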